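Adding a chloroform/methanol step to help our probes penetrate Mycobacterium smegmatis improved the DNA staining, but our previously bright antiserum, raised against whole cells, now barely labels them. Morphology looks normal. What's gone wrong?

Most likely, you've extracted the antigens. Antisera against whole mycobacteria often recognize surface lipids, including the glycopeptidolipids of M. smegmatis, which dissolve readily in chloroform/methanol. The covalently linked wall skeleton survives, so the cells still look normal. Denaturation of surface protein epitopes is the next possibility.

To check, stain treated and untreated cells together with the same antibody dilutions. Also dry some solvent extract, redissolve it in ethanol, evaporate it in ELISA wells and probe alongside solvent-only and preimmune serum controls. A strong specific signal supports extraction.

I'd try these fixes in order:

- Replace the solvent with lysozyme. After fixing in 2 to 4% formaldehyde, start with 1 mg/mL for 30 minutes at 37 °C. Add five minutes in 0.1% Triton X-100 only if needed, since detergent can also strip lipids.
- Apply the primary and secondary antibodies first, then postfix before permeabilizing. Use a small organic fluorophore, and expect some loss if you retain the solvent, because formaldehyde anchors lipids poorly.
- If extraction is essential, image the antibody signal beforehand and relocate the same cells on a gridded coverslip.

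If the antiserum only serves to outline cells, growing them with a fluorescent D-amino acid gives you a covalent wall label that should survive extraction.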